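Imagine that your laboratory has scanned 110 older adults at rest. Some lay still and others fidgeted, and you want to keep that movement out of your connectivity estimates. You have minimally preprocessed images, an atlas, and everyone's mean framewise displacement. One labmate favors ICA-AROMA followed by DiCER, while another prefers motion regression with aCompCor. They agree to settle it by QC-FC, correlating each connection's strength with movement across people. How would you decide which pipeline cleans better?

Most of you would process the data both ways and compare two numbers. For aCompCor, one pass is enough, because the same input gives the same output. ICA, however, begins from a random guess. Begin elsewhere and AROMA discards somewhat different components. DiCER then learns from different leftovers and enlarges the discrepancy. You might hope this cancels over a hundred people, but expect the cohort's signed mean QC-FC to move by something like 0.1, possibly crossing zero. A fixed seed only lets you repeat one roll of the dice.

Here is what you do. First, lock the participants, minimal preprocessing, atlas and DiCER settings.

Second, run AROMA about ten times on everybody, writing down the different seeds. Look at the decompositions, because a cache can hand you ten copies.

Third, and this matters most, take each repetition all the way through on its own. Estimate new tissue signals and new DiCER regressors, filter, and compute connectivity.

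Fourth, score each repetition by signed mean and median absolute QC-FC. You need both because opposite signs cancel. Averaging the connectivity beforehand would score a different pipeline.

Fifth, report each score's mean and range. With K runs and standard deviation s, the algorithmic standard error is s/√K. Keep adding runs until that is small beside the gap between pipelines. Remember that anyone who runs it once still faces the whole range.

Sixth, see where aCompCor falls. If it is inside that range, say that the winner depends on the run. For sampling uncertainty, bootstrap the run-averaged difference, drawing the same participants for both pipelines.

Finally, in every run, rank-correlate QC-FC with distance between regions and check that real signal survives. Try one to five DiCER iterations, since extra cleaning can harm both, and repeat any downstream analysis across runs too. The evidence here is limited to a little single-band data, so trust the spread you measure yourselves.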